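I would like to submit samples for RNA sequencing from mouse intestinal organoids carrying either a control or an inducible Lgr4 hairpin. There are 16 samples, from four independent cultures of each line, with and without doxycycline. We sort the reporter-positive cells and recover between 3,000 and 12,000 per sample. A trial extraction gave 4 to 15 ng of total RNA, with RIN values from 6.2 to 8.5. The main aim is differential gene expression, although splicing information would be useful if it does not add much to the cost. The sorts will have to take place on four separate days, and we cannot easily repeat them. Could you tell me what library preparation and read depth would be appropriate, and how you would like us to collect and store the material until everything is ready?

We would use a stranded, random-primed, low-input kit with ribosomal depletion, such as SMARTer Stranded Total RNA-Seq Pico, which tolerates your RIN range. Aim for 40 million 100 bp read pairs per sample. That covers expression and major splicing changes, although your input will limit detection of rare isoforms.

1. Sort one replicate of all four conditions each day, varying the order and keeping doxycycline exposure constant.
2. Collect directly into 350 µl RLT Plus with 1% beta-mercaptoethanol in low-bind tubes. Keep the sorted volume below about 50 µl and cell numbers similar.
3. Vortex, freeze on dry ice and store at -80 °C.
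4. Send all 16 on dry ice, with cell counts and sort dates, for extraction, DNase treatment and library preparation in one batch from equal inputs.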